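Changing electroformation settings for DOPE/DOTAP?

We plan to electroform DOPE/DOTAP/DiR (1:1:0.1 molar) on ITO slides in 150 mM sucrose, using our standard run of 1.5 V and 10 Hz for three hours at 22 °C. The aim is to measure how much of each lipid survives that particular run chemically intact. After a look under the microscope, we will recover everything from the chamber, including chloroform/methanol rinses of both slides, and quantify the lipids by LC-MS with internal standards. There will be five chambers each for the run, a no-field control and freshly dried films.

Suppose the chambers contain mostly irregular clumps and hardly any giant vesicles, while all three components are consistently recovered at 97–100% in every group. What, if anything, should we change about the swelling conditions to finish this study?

Clumps would be a failure if you needed giant vesicles, but your question is how much lipid survives three hours at 1.5 V and 10 Hz. Poor swelling is plausible for a mixture this rich in DOPE, which favors nonlamellar structures, and it doesn't by itself indicate chemical damage. Intact lipids can clump perfectly well.

The obvious worry is that the groups end up in different physical states. A fresh film dissolves readily, whereas a hydrated sample is split between sucrose solution, aggregates and material stuck to the ITO. If you sampled only the suspension, uneven collection could look like degradation. But you are taking everything, rinsing both slides with solvent and using internal standards. Recovery of 97 to 100% in every group leaves very little room for a hidden, damaged fraction.

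Sucrose carried into the extracts could also alter ionization relative to the dry films, and the microscope lamp could bleach DiR. The no-field chambers share the sucrose and handling, though, and they agree with both other groups. It would take an unlikely coincidence for a signal boost to cancel real losses in three chemically different compounds across five chambers. Oxidation and hydrolysis change the mass, too, so their products would not normally be counted as parent lipid.

You might wonder whether lipid inside a clump is sheltered from the electrodes, and would fare worse in a well-swollen film. It might, but that would be a different preparation. If your standard run makes clumps from this mixture, then those clumps are what you set out to measure. Changing the voltage, temperature or composition to get better vesicles would change the exposure, and the new numbers would no longer answer your question.

So I would change nothing, and I'm quite confident about that. Finish the study with the planned settings, and report that the run gave mostly irregular aggregates, with all three components recovered 97 to 100% intact and no loss attributable to the field within the precision of the assay.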